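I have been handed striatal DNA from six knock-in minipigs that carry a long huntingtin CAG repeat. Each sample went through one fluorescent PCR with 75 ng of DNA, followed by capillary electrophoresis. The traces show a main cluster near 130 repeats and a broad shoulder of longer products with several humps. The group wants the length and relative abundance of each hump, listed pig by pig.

Before listing a hump, I need to know whether another PCR would put it there again. The tube held around 10,000 genomes, but possibly only a small fraction of the long templates amplified, so chance could shape the shoulder. Reinjecting the product would just show me the same accident twice.

I will pilot about eight independent PCRs on a few samples, then run at least three to five for every pig. If the pilot standard deviation is s and I want a standard error d, I need (s/d)² reactions whenever that is more.

I will normalize each trace to its total area and fit Gaussians to the envelope until about 98% is explained. Then I will match components between reactions, with a tolerance well below their spacing. Each row gets mean position, height and area, their standard deviations, and the number of reactions showing it. Inconsistent humps get flagged. If few survive, I will report the averaged distribution and expanded fraction.

The evidence for this variability is thin and comes from mice, so my pilot must establish its size in pigs.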